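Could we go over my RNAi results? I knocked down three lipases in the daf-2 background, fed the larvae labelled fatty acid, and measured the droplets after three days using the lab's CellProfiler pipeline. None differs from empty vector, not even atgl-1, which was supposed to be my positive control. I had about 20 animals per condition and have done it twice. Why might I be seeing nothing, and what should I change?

First check what stage you imaged, because three days at 25°C gives daf-2 dauers, while cooler plates give feeding animals. Then check in this order:

- The RNAi may be weak. Sequence the clones, use fresh 1 mM IPTG plates, include dpy-13, and check knockdown by qPCR.
- Dauers stop feeding, which limits RNAi delivery. Start RNAi in the mothers, or grow at 15°C and shift at L4.
- Assuming your label is BODIPY-C12, gut granules (lysosome-related organelles) can outshine droplets in L4s and adults. Overlay the CellProfiler outlines on blue autofluorescence. If they match, switch to DHS-3::GFP or Oil Red O after 60% isopropanol fixation, which also captures unlabelled fat. In newly formed daf-2 dauers, the bright spheres are mostly droplets, so make sure the pipeline isn't discarding them as granules.

Twenty animals should reveal a large effect, so first repeat just atgl-1 against vector, three times. If knockdown works but fat doesn't change in feeding animals, compare after a six-hour fast, when lipolysis matters more.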